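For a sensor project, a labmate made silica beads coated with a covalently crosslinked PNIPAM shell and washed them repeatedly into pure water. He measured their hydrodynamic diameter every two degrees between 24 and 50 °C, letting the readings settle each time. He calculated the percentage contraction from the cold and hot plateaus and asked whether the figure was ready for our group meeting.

Hot PNIPAM particle sizes depend on heating rate when the chains are uncrosslinked and free to regroup. Slow steps can then mask most of the contraction, which calls for a direct cold-to-hot jump at a stated rate.

His shells are covalently crosslinked, so they stay intact and should settle to an equilibrium thickness at each temperature. The stepped measurement is therefore sound. He can present 100 × (1 − hot diameter/cold diameter) as calculated, giving the two temperatures, the medium and the distribution weighting.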